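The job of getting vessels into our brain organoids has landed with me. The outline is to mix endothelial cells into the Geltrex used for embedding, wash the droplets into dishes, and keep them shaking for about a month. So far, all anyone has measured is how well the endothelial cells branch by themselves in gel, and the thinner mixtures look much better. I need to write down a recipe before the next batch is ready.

What do I actually need from this gel? It has to stay in one piece through washing and shaking, and it has to hand the cells over. As it breaks down and the tissue enlarges, the cells arrive at the organoid surface, link up there and invade. The branching assay tests neither task, and following it could leave me 20 to 40 percentage points too dilute.

Meeting it halfway is tempting, but 60% droplets are already fragile. Going up to 95% would delay delivery and give sparse, interrupted vessels. My recipe will be 80%, which still produces networks once an organoid is present. That means one volume of cold suspension, at 10 million cells per mL, to four volumes of Geltrex, with 25 µL per organoid.

Support for the exact figure is thin, so I should bracket it with our lot, holding cell density constant and handling everything normally. I will record droplet survival and area, CD31 coverage, junctions, loose ends and ingrowth. Only poor organoid networks, together with softer droplets that last, would persuade me to dilute.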